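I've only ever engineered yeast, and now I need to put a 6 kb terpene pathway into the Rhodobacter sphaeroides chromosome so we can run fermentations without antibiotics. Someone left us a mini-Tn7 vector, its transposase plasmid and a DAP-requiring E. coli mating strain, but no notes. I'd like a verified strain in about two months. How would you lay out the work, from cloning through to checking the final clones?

I'd test the empty mini-Tn7 in your strain while building the pathway, because integration in Rhodobacter is the least certain step. Tn7 inserts downstream of glmS without homology arms, and you deliver it by conjugation. Your two plasmids alone may give no colonies, so request the conjugal helper plasmid pEVS104 now. It improves recovery even though your mating strain already has transfer genes, for unclear reasons.

In week one, sequence both plasmids and confirm that each has a transfer origin and the transposase plasmid carries tnsABCD. R6K plasmids need pir+ strains for both cloning and mating. Grow Rhodobacter at 30°C in Sistrom's medium and check its antibiotic sensitivity (25 µg/ml is usual for kanamycin). Given your deadline, also start making a backup recipient that constitutively expresses tnsABCD from a pBBR1 plasmid (25 µg/ml spectinomycin), since transient transposase expression probably limits integration.

During weeks one to three, assemble the pathway between the Tn7 ends by Gibson or Golden Gate. Use intron-free genes suited to a high-GC host, remove targeting peptides, and give each a ribosome binding site. Choose a moderate or inducible promoter proven in Rhodobacter, since toxicity selects for broken pathways. Sequence the result.

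In week four, transform all three plasmids separately into the mating strain and grow with antibiotic and 0.3 mM DAP. Wash about 1 ml of each donor, the helper and the recipient, mix equally, concentrate and spot on LB with DAP overnight at 30°C. Wash again and plate both dilutions and the remainder on selective Sistrom's without DAP, which eliminates the E. coli. Include recipient-only and no-transposase controls, and allow three to five days.

In weeks five and six, restreak six colonies twice, check both junctions and loss of the empty site by PCR, and confirm that all backbones are absent. Sequence two or three genomes and freeze stocks immediately. Use the last fortnight to measure production by GC-MS, with a dodecane overlay for volatile products, and retest after about 50 generations without antibiotic.

If the pilot fails, use the backup recipient, then cure its plasmid by growing for a day without selection and patching about twenty colonies for spectinomycin sensitivity. If that mating fails too, switch to pK18mobsacB with 1 kb homology arms and 10% sucrose counterselection. It takes three to four weeks, so design the arms now. It is also the better first choice if your strain must be marker-free.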